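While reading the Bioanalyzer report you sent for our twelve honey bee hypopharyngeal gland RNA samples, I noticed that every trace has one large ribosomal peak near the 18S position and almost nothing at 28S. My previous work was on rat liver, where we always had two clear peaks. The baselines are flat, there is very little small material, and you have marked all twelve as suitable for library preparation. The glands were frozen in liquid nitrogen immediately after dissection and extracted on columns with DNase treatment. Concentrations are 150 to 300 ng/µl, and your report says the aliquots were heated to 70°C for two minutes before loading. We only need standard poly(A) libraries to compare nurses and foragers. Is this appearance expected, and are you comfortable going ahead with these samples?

Yes, this is the expected appearance of intact honey bee RNA, and I am comfortable going ahead with all twelve.

In bees and most other insects, 28S rRNA is naturally cleaved at a site called the hidden break. Its two halves are held together by base pairing, so heating to 70°C separates them, and they migrate almost on top of 18S. Rat 28S lacks this break, which is why you saw two peaks. Degradation would instead give a raised baseline and a smear of small fragments, and your traces show neither.

For the libraries and comparison, I would proceed as follows.

1. Disregard the 28S:18S ratio and any RIN cutoff, since both assume an unbroken 28S. If you want a demonstration for your records, an unheated aliquot should show the 28S peak, but this is optional.
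2. Use the same input for every sample in a stranded poly(A) preparation. Around 500 ng suits most standard kits and needs only about 2 to 3.5 µl of your RNA. Keep the fragmentation setting for intact RNA, and store the remainder at −80°C.
3. Prepare all twelve together and sequence them as one pool. If batches are unavoidable, split nurses and foragers evenly between them, and include colony in the analysis if you sampled several.
4. Aim for about 30 million read pairs per sample, or 40 to 50 million if weakly expressed genes matter. Major royal jelly protein transcripts take a large share of the reads in nurse glands, leaving fewer for everything else.

Those abundant transcripts will probably trigger duplication and overrepresented sequence warnings in FastQC. That is normal for this tissue, so do not remove duplicates unless you have UMIs. Compare groups using DESeq2 or edgeR normalisation, because TPM values will be distorted by the large difference in royal jelly expression.

When you write up, a sentence in the methods mentioning the hidden break should head off the same question from reviewers.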